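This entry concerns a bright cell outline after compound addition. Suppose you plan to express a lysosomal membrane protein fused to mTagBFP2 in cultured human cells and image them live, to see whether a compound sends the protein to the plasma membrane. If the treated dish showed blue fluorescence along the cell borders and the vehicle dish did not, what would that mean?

The usual reading is that the protein moved, but one pair of dishes cannot separate movement from tag effects or background. In budding yeast, many mTagBFP2 organelle fusions can show surface rings that vary between experiments, probably owing to the tag. In human cells, treat this as a risk to check. While outlines are visible, image identically treated untagged cells; the same outline there indicates background. Then compare the blue fusion with a matched GFP version on several days. Report relocalization only if the compound consistently increases surface GFP over vehicle too.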